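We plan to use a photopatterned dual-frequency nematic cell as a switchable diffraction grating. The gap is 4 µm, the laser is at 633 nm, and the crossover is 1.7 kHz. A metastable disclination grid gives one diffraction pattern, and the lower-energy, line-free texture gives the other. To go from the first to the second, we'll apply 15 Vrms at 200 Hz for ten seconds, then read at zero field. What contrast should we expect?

You are forcing the system into a temporary state and counting on it to land somewhere new when released. Where a barrier separates two resting states, that can fail, probably because enough of the old structure survives the forcing to grow back.

Your 200 Hz drive stands the bulk director upright, but the grid's structure need not vanish with it. Expect a mixture of the two diffraction patterns on some cycles, and so a lower, less repeatable contrast than the cell can give. I can't put a number on it, but you could easily blame the optical design for a fault in the switching.

Low-frequency drive alone doesn't erase this grid dependably, even at higher voltage, so break up the lines first. Sweep from 5 kHz down to 1 kHz at a constant 8 Vrms, allowing tens of seconds to begin with. Near the crossover the director fluctuates strongly, for reasons not yet established, and this disrupts the network. Hold at 1 kHz until the cell is mostly vertical and free of lines, then switch off. Before measuring contrast, inspect the relaxed cell over several cycles, and slow the sweep if any patches of grid return.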